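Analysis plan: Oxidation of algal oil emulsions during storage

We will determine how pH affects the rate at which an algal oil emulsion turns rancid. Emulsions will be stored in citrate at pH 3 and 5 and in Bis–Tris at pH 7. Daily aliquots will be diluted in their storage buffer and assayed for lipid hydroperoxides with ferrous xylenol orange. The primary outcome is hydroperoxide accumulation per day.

Each of the three conditions will have its own blank and standard curve, prepared in the same buffer batch and concentration as its samples. Buffer and pH alter the assay's response despite its excess acid, so a pooled curve could make equally stable emulsions appear different. Concentrations will be calculated as background-corrected absorbance divided by the matching linear slope before accumulation rates are compared. Because the effect's size is uncertain for oil hydroperoxides, we will also verify that a known addition of oxidized oil reads correctly in each condition.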